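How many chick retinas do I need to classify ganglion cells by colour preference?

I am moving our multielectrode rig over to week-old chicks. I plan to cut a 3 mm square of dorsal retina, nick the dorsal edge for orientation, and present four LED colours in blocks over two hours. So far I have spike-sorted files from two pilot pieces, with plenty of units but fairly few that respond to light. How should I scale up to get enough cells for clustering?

Best answer: Change the shape of the piece before ordering more chicks. In chick retina, corners and small injuries tend to start spreading depression, a wave of depolarisation that can cross your whole piece in about a minute. That could explain your low yield. A wave during one colour block could also masquerade as colour preference, and extra animals would not remove that confusion.

Dissect under infrared light in oxygenated, high-magnesium Ringer. After flattening and isolating the retina, choose an area that has never folded and cut a rounded piece about 2–3 mm across. Go smaller if that avoids a fold. Remove every corner, even with magnesium raised, and replace the nick with a sketch. Once the piece is in the chamber, trim off forceps damage along a smooth curve.

Watch for an advancing milky front, and repeat a reference flash between colour blocks. The advice on rounding comes from bench experience and its benefit is unquantified, so confirm that those flash responses hold steady. Then estimate animal numbers from your yield in stable pieces.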